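It is easy to read "immortalised with large T" as "has no p53". But large T only holds this damage-response protein in check. When mouse fibroblasts suffer heavy, prolonged DNA damage, p53's targets can still come on, probably because enough escapes restraint. In general, something suppressed can still act when pushed hard.

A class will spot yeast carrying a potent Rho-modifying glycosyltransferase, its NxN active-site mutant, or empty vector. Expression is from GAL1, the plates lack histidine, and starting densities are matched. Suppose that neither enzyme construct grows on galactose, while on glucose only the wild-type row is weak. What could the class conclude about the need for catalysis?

The tempting answer treats handicapped things as absent, so match the parts.

- Restrained p53 corresponds to the mutant, which probably retains slight activity.
- Heavy damage corresponds to galactose, which raises expression by orders of magnitude.
- The unexpected gene response corresponds to the mutant's failure to grow.

Yeast adds a second remainder. Repression probably leaks, and a little potent enzyme goes a long way. Blaming the weak glucose row on pipetting would discard the evidence and leave catalysis looking dispensable.

The glucose result supports catalytic dependence, and equal inhibition on galactose doesn't overturn it. Confirm it with independent transformants, and check that the mutant protein appears after brief induction. The overexpressed mutant might also be harmful in some noncatalytic way, so add a second active-site mutation. Restored growth on galactose, at similar protein levels, would implicate residual catalysis.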